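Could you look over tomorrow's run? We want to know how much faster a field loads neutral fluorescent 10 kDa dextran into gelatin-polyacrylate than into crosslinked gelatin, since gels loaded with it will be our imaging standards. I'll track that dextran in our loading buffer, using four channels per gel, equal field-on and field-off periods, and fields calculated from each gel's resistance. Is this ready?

Comparing two materials with a single probe makes me ask what the probe represents. When it substitutes for something larger or smaller, each material may distort the substitution differently, and the ratio won't transfer.

Your gels can behave that way. Larger dextrans can move more slowly than small ones in gelatin but faster in the blend, so a fourfold advantage at 3 kDa can be about twelvefold at 70 kDa. Findings differ among labs, and you would check this whenever carrying a ratio between sizes.

That mistake needs two sizes, however, and your project has one. The molecule you track is the molecule you want to load, in the same buffer. Whatever the pores do to it belongs in your answer. Run it as written, and report the ratio for 10 kDa dextran.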